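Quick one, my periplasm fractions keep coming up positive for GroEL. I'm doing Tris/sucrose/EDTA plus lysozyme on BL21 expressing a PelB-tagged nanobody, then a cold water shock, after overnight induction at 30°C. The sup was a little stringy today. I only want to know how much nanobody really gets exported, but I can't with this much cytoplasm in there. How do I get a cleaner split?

Your spheroplasts are probably bursting. The stringiness is DNA, and once lysozyme has removed the wall, a water shock lyses them very effectively. Leave out the lysozyme and put magnesium in the shock.

Use fresh cells, never a frozen pellet. Gently resuspend the cells from 50 mL in about 5 mL of 30 mM Tris pH 8, 20% sucrose and 1 mM EDTA, and leave for 10 minutes at room temperature. Spin at 8,000 g for 10 minutes and keep the supernatant. Resuspend in 5 mL of ice-cold 5 mM MgSO4, leave on ice for 10 minutes and spin again. Count both supernatants as periplasm, and respin them to remove stray cells.

If GroEL persists, blot the medium and each fraction, loading equal cell equivalents, to see where it first appears:

- GroEL in the medium or sucrose fraction suggests the overnight induction is leaving cells lysed or fragile. Try 0.1 mM IPTG for 3 to 4 hours at 30°C, or overnight at 18 to 20°C. A clean uninduced culture processed alongside would support this.
- GroEL only in the shock fraction points to the extraction. Resuspend with a cut tip, avoid vortexing and leave a little liquid above the pellet.

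If the shock releases too little, go back to lysozyme but keep the spheroplasts in sucrose throughout. Add MgCl2 to 10 to 20 mM once they have formed, spin gently and take that supernatant.

For your export figure, blot for a periplasmic marker such as MBP or DsbA too, so you can correct for incomplete release. A trace of GroEL is tolerable if the percentage of nanobody released is far higher. Include the medium in your total, since nanobodies often leak out overnight.

Also run whole cells, boiled straight in sample buffer, on a Tricine gel. PelB cleavage removes about 2 kDa, so the share of mature nanobody estimates export without any fractionation, including protein that crossed and then aggregated.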